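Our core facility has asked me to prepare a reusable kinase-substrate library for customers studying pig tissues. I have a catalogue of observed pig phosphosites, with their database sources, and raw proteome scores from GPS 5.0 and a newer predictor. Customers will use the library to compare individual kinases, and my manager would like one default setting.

I cannot assume that "high" suits everything. Human GPS 5.0 tyrosine sets converge across families as the false-positive rate tightens from 15% to 4%, conceivably because the models all prefer well-studied sites. Pig, and the newer tool, could go either way.

For each predictor and kinase class, I will try three stringencies and count kinases whose shared-to-combined site ratio with any partner reaches roughly 0.5. I will also compare kinases per site against database listings to look for bias. Each combination gets its own default, minimising overlap while preserving useful coverage.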